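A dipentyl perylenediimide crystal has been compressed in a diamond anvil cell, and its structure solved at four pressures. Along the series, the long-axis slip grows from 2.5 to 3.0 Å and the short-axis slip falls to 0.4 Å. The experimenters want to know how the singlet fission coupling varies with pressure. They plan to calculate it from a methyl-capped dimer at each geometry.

Each calculated point equals the full molecule's coupling plus a trimming error. A difference between pressures is therefore right only if that error stays constant.

Here it may not. Sliding towards these final slips can bring chain hydrogens over the neighbour's π core, changing the coupling up to about twofold in either direction while scarcely affecting excitation energies. Methyl, like hydrogen, lacks the contacting atoms, so even the trend could be wrong.

It follows that each intact structure needs inspecting. Keep chains through any contacting atoms, at least to ethyl, with their measured orientations, slips and spacing. Mix both charge-transfer configurations separately into the singlet state i and triplet pair f. Removing their overlap S from the Hamiltonian elements H gives V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), to be evaluated for both excitons.

The ethyl guideline rests on few calculations. At every pressure with contacts, compare against full pentyl at an affordable level and lengthen the cap if needed. Trust only changes clearly larger than the remaining discrepancy.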